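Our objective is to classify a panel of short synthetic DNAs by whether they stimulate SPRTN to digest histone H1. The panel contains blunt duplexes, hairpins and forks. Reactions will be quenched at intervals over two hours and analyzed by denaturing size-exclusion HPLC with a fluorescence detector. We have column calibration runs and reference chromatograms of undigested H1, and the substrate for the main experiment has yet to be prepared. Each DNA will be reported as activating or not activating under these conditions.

H1 will carry one dye on a cysteine at its C-terminal extremity. Short blunt duplexes mainly trigger release of about 2 kDa from that end, so internally labeled product could coelute with intact H1 and give a false negative.

We will remove unconjugated dye, verify that a labeled 2 kDa standard is recovered and distinguishable from it, and record through the total column volume. A DNA will qualify as activating if any product peak, including the latest-eluting peptide, grows above both DNA-free and enzyme-free controls while the parent peak declines.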